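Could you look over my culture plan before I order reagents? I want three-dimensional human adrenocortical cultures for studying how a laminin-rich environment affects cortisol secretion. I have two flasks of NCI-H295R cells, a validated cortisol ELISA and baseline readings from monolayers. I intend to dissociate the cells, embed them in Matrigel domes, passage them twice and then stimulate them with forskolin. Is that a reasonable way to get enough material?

Yes, go ahead with the domes. Embedding is a concern with primary cells from normal adult human adrenal cortex. Those cells divide little and form organoids by gathering together, which a gel probably hinders. They tend to grow adherently in Matrigel and are mostly lost at passaging, so they belong in matrix-free suspension. Your NCI-H295R cells are a continuously dividing carcinoma line, so they can multiply where they are embedded. The gel also supplies the laminin you want to study.

1. Count the cells and resuspend them in ice-cold Matrigel.
2. Dispense equal domes into a warm plate and let them set at 37°C for about 20 minutes.
3. Cover them with your usual H295R medium and feed every two to three days.
4. To passage, dissolve the gel in cold recovery solution, then dissociate, count and re-embed the cells.
5. Apply forskolin or vehicle to domes and passage-matched monolayers.
6. Normalise cortisol to viable cell number, using medium from cell-free domes to check the assay background.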